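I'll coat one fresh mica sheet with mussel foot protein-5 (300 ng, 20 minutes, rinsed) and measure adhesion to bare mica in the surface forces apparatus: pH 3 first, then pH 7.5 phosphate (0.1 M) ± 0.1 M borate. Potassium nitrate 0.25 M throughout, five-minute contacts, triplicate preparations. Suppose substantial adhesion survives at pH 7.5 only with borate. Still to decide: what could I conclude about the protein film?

Mfp-5 grips mica largely through its Dopa catechols, which stay reduced at pH 3 but oxidise readily at pH 7.5 and lose that grip. Borate binds catechols reversibly and slows their oxidation, while still allowing them to be released to a surface.

Could borate itself make the sheets stick? It would have to bridge the surfaces or remove the repulsion between them. With a pKa near 9.2, it is roughly 98% neutral boric acid here, and the small anionic fraction has little affinity for negatively charged mica. Those few millimolar of extra ions barely change the screening in 0.25 M potassium nitrate plus phosphate, and hydrated potassium ions keep bare mica surfaces from adhering strongly in either buffer. Borate alone would not produce substantial adhesion.

If the difference holds across the three preparations, I can conclude that borate keeps the protein film adhesive at a pH that otherwise inactivates it. Reversible protection of Dopa is the likely explanation, although I am inferring oxidation state from force. I'll report retention relative to each film's pH 3 value.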